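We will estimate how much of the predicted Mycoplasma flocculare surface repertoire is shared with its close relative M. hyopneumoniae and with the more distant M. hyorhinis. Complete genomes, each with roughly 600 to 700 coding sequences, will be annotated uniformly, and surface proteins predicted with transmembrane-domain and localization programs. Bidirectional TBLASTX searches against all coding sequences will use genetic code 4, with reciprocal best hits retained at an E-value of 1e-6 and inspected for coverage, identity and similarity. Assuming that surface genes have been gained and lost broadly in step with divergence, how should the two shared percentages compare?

Both percentages have the same denominator, the predicted M. flocculare surface set, so they differ only in how many of those genes find a partner. Uniform annotation and similar genome sizes make the searches comparable, and code 4 correctly reads TGA as tryptophan. Searching all coding sequences also prevents a partner from being lost merely because its localization was predicted differently.

One concern is that the cutoff could admit spurious matches. At an E-value of 1e-6, about 700 queries should yield roughly 0.001 chance hits under ideal statistics. AT-rich sequence, repeats and paralogous families make the real error higher, but reciprocity and inspection of coverage should remove much of it. With a surface set of perhaps 200–300 proteins, shifting a percentage by ten points would require 20–30 false assignments, and reversing the ranking would require them to favour M. hyorhinis. That is unlikely.

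The error that does not cancel is failure to recognize true orthologs. Surface proteins often evolve quickly, and those in M. hyorhinis have had longer to diverge, so more will be missed even when the gene remains present. This could lower its percentage by some points. However, it acts in the same direction as real gene turnover, enlarging the gap without reversing it. Repeating the comparison at stricter and looser cutoffs would show how much the size of the gap depends on borderline matches.

The shared percentage should therefore be clearly higher with M. hyopneumoniae, probably covering a large majority of the M. flocculare set, and lower with M. hyorhinis, which should still share a substantial core of transporters and other conserved membrane proteins. The exact values cannot be derived from relatedness alone. They should be reported as the percentages of predicted M. flocculare surface proteins with a detectable reciprocal best hit in each species.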